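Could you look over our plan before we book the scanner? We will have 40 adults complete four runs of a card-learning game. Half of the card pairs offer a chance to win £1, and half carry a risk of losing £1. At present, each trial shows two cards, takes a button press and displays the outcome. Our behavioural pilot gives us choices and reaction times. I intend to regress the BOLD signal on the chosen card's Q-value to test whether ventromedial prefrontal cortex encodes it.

Your design needs one more measurement, which is how sure people are of each choice. Confidence climbs with chosen value (Qc) and is itself associated with ventromedial prefrontal activity, so your regression could mistake one for the other. Performance is no substitute: expect people to feel about five percentage points surer when pursuing wins than when avoiding losses, at similar accuracy.

1. **Rebuild the trial around a rating.** Present the cards for 1.5–3.5 seconds, wait a jittered interval, then show which button selects which. After every choice, ahead of the outcome, ask for the chance that it was the better card (50–100%). Start the cursor at a random, recorded position.
2. **Make honesty pay.** For a random subset of trials, draw r from 50–100%. When the rating reaches r, award a bonus for a correct choice. Otherwise, award it with probability r.
3. **Give value a fair chance.** Fit plain Q-learning and alternatives with context-relative outcomes and different learning rates for confirming and disconfirming feedback. Simulate the best to verify its learning curves.
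4. **Specify four events.** Use cards, button press (modulated by side), rating (by cursor displacement) and outcome (by prediction error).
5. **Run the conventional analysis.** Modulate card onset by Qc, unchosen value (Qu) and any context value.
6. **Run the decisive analysis.** Let Qc and confidence modulate a single card regressor, with serial orthogonalisation disabled. Z-score each within participant and run so their weights are comparable. Standardising wins and losses separately would erase a difference the region appears to track.
7. **Test within an independent mask.** Use one-sample t-tests for each weight and a paired test between them. Qc must remain significant for you to claim value coding beyond confidence.
8. **Probe the answer.** Examine the Qc–confidence correlation, split the card regressor by condition, and see whether activity follows |Qc − Qu| and the preceding rating.

If confidence wins, word the result cautiously. The region could carry both signals, ratings could be the better measure of internal value, and asking for them could change the computation.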